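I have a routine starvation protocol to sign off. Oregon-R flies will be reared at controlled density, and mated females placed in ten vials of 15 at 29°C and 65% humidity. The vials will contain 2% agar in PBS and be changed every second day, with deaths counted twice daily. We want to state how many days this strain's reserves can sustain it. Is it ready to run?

The claim concerns a single resource, whereas the treatment replaces the animal's entire diet. Time to failure tells me the capacity of a supply only when the rest of the conditions are tolerable for at least that long. Otherwise I am partly measuring tolerance of the conditions.

These females would lose their calories, but also get a drink that is mostly sodium chloride, with no trace metals. Reasoning alone wouldn't tell me whether that matters. It does, on the limited evidence available: flies, especially females, die sooner on PBS than on the holidic diet's mineral base. Whether minerals, pH or salt load is responsible remains open. We would be underselling the reserves, possibly by days.

I'll change the medium before signing. For a litre, I'll autoclave 20 g agar in 850 mL water, cool it to 60°C, and add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. The calcium, magnesium, iron, zinc, copper and manganese salts go in from separate stocks before I make up the volume, with all amounts checked against the holidic formula.

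I'll reserve the incubator for an upper range of about ten days, long enough to include the late lipid changes. PBS agar, water agar and a pH-matched mineral medium without acetic acid will run alongside. We'll measure triglyceride and glycogen near death before writing "exhausted", and report survival for this medium, strain, sex and temperature.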